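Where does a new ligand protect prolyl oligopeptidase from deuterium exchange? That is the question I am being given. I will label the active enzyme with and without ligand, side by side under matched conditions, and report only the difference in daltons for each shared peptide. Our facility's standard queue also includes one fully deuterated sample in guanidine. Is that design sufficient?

I remember that this enzyme is reported to lose certain peptides while sitting in concentrated guanidine. If I needed back-exchange-corrected uptake, I would make that control both with and without an inhibitor.

Here, though, my result is simply the bound peptide's mass minus the free peptide's mass at each labeling time. No fully deuterated mass enters the subtraction, and matched handling gives both states the same fractional back-exchange. Anything lost from the guanidine tube, for whatever reason, cannot change my answer. I will run the design as it stands and report the differences.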